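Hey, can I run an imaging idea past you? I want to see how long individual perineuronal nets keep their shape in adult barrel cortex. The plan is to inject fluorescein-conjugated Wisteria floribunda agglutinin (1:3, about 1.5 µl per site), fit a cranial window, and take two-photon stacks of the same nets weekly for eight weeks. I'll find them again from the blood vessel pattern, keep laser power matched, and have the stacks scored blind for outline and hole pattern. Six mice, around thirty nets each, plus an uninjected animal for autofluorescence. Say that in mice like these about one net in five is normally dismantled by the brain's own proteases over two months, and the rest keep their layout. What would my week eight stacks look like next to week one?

Your single injection marks the material present on day one, so I'd first consider fading. Lectin gradually dissociates, fluorescein bleaches, and newly made matrix goes largely unlabelled. Matched power won't prevent that. However, multivalent binding to a very long-lived matrix favours retention, and weekly stacks are a modest light dose. Fading would have to push whole nets into the background to mimic dismantling, and neighbouring nets give you a local reference for that.

I also wondered whether the lectin could protect nets or hold their fragments together. It binds the sugar chains, though, while the proteases cut core proteins. It would need to block cleavage or clearance for weeks to hide the losses, which seems unlikely from one dose.

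I'd expect week eight to look dimmer, with roughly 24 of each mouse's 30 nets retaining recognisable outlines and hole patterns wherever you could resolve them initially. About six, or roughly 36 of your 180, should be fragmented or gone beside surviving neighbours. Score shape relative to local brightness, and treat a uniformly faded field as unscorable. A terminal stain with the lectin in another colour would confirm that the vanished nets are really absent.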